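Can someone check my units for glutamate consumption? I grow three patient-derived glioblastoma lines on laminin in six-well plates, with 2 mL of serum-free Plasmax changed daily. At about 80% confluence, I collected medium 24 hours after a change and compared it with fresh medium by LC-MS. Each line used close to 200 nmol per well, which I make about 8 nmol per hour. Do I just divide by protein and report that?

Matching totals like these arise when every well uses everything it was given. Your 2 mL at about 100 µM contained only 200 nmol. Like astrocytes, these cells can express the high-affinity transporter SLC1A2, and they can empty the medium of glutamate within about 3 hours. Your denominator may therefore include 21 hours with almost nothing to take up. That makes 8 nmol per hour a lower bound, and your lines could differ considerably.

Repeat at the same density and volume, collecting at 0, 0.5, 1, 2, 3, 6 and 24 hours from both cultures and cell-free wells. Subtract any cell-free change and fit just the initial straight stretch. Then calculate:

Uptake (nmol/hour/mg) = fall (µM/hour) × volume (mL) ÷ protein (mg).

You need several fitted points well above the detection limit, and removing the last should barely move the slope. If that fails, collect sooner or use more medium. Not every lab sees such quick clearance, so let your own curves establish the timing.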